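Markers are often shared with cell types or states that nobody included when testing them. Moving to new material can therefore enlarge a count without adding any of the intended cells.

The antigen O4 ordinarily identifies cells of the oligodendrocyte lineage, which make myelin. When rat fat stromal cells are reprogrammed, however, a single factor, Sox10, turns it on without completing the conversion. Scoring O4 alone overstates success.

Similarly, a promoter regarded as germline-specific in C. elegans does not guarantee a germline-specific transgene. The intestine may express it as well, possibly because of introns retained in the construct. Both cases call for inspecting everything that is labelled.

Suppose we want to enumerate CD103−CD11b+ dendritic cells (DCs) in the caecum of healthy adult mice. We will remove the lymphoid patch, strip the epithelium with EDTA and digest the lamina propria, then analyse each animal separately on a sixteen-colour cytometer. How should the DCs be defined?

Any standard definition would be travelling beyond the material that justified it, where other cells may qualify. The CD64−CD24+ gate is our O4, and the possible false positives are macrophages. In neighbouring colon, some lack CD64, F4/80, CD88 and CX3CR1 and inflate DC counts. They are essentially absent from small intestine, so an overcount in caecum is a suspicion to test.

In colon, about 30% of the gate is CD14+, comprising CD26+ DCs and CD26− macrophages. CD64 exclusion alone retains the macrophages, while CD14 exclusion sacrifices DCs. Plot CD14 against CD26 in caecum, with colon stained alongside. If CD14+ cells appear, sort them by CD26 and check that the negative fraction is vacuolated and ingests zymosan readily, while the positive fraction is dendritic and weakly phagocytic. If so, count both CD26+ populations as DCs.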